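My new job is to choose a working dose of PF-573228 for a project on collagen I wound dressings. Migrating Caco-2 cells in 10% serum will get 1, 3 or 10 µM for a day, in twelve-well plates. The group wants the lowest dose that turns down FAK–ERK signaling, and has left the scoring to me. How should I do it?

That request bundles two linked activities together as though they shared one dial. In a circuit with its own checks and side inputs, reducing the first activity can leave the second untouched or make it stronger.

Were I to score by falling phospho-ERK, I might reject an effective dose and keep climbing into less selective concentrations. Scoring by migration could make me certify ERK as suppressed when it is elevated.

At 10 µM, Caco-2 cells can show increased phospho-ERK within an hour, and still at 24 hours, alongside reduced FAK phosphorylation and slower movement. The reason isn't known, results elsewhere conflict, and I can't assume that lower doses behave alike.

So I'll select the dose by pY397/total FAK. At every concentration I'll also measure phospho/total ERK at one and 24 hours against vehicle harvested at the same times, and report its direction separately to the group.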